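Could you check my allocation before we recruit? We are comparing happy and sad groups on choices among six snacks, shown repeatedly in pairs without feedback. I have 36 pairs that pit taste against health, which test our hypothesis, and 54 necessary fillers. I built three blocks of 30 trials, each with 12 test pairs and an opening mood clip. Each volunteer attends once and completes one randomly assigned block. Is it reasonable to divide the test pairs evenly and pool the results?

Yes, keep the even split and pool the results.

The placement of test trials becomes a concern when the same person works through successive blocks of choices among the same stimuli. Mood's influence on those choices can then shrink from block to block, even while fresh clips keep moving the ratings. In that design, you would concentrate the test pairs after the first clip.

Your volunteers each complete only one block, so every test pair already follows that person's first induction. Your three blocks are alternative item lists, and moving the test pairs into one of them would leave two thirds of your sample with nothing relevant to answer.

Randomize mood within each list so that the groups see the same items equally often, and shuffle trial order for each volunteer. Check the mood ratings, then fit a mixed-effects logistic regression to the test choices, with mood group and list as fixed effects and random effects for volunteer and snack pair. Preregister the overall group contrast and calculate your sample size as usual.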